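Dear colleague,

When radioactive protein lingers in trypanosomes after the label has been diluted away, it is easy to conclude that transport is slow. In some lines, however, labelling simply hasn't stopped, possibly because the cells hold a store of labelled precursor. New signal replaces what leaves.

Gene editors meet a related trap. They disrupt the beginning of a coding sequence and dismiss the faint staining that remains, although it can be real protein, probably begun further along the message. The mechanisms differ, but each intervention gets credit for a completeness nobody measured.

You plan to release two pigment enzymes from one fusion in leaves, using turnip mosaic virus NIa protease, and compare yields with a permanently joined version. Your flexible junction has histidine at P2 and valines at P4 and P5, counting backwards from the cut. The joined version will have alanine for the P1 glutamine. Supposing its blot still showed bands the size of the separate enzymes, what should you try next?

Your substitution is another stop that has been assumed to be total, and those bands would be your faint staining. Dismiss them, and you would be comparing separated enzymes with partly separated ones, underestimating whatever difference joining makes.

The remedy depends on a peculiarity of NIa. It prefers valine at P4 and a small residue at P1′, directly after the cut, and sometimes does without glutamine. Your mutant could therefore still be cleaved, probably one residue upstream, with the P5 valine as anchor and your own alanine as P1′. No gel would resolve that shift.

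Write out P8 to P3′ and move the cut up to two residues either way, looking for a P4 valine with alanine, serine, glycine or threonine at P1′. Then change both P2 and P1 to alanine and repeat the search. This fix rests on one protein, so tag both ends and run all three versions with active and inactive protease. Measure yields only once the joined version gives no fragments.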